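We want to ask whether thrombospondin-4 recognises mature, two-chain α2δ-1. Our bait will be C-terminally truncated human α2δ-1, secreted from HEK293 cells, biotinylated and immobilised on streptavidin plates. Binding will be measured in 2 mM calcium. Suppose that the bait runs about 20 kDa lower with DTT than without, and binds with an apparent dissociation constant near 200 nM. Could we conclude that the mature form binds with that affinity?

You could conclude that your preparation binds. The word "mature", however, would rest wholly on a change in electrophoretic speed. Speed is an indirect guide to what a molecule contains, and agreement with a predicted change can be a coincidence.

With your bait, that coincidence is known to occur. Soluble truncated α2δ-1 from HEK293 cells drops by about 20 kDa on reduction, as though δ had come away, when most of it has never been cut. The reason hasn't been found. The affinity offers no independent support, because uncleaved preparations also bind thrombospondin-4 at around 200 nM. You would probably be assigning to the two-chain form a number measured mainly on its precursor.

Since neither the downward shift nor its size demonstrates cleavage, test whether the reduced bait retains its C-terminal portion and its mass. Probe reduced and unreduced lanes with an antibody to δ, keeping small products on the gel. Strong signal at 180 kDa after reduction, with only a faint small band, indicates mostly uncleaved protein. Then compare intact masses with and without 10 mM DTT, applied overnight at 4 °C and followed by desalting. Release of δ would remove about 11 kDa plus glycans. If the masses instead agree within about 0.1 kDa and the blot concurs, report the affinity as that of predominantly uncleaved soluble α2δ-1.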